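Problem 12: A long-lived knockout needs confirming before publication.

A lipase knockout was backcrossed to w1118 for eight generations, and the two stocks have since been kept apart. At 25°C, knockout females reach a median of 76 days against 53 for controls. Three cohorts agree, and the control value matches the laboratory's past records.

Possible cause: The control may be sick. Nora virus commonly goes unnoticed, survives backcrossing, and could create an apparent 30–60% extension. A familiar median of 45–60 days does not establish health, since wild types can reach 70–90.

Remedy: Run RT-qPCR on aged flies from every stock. If any is positive, bleach all lines' embryos (3%, three minutes) and rinse twice in distilled water, one minute each. Recolonize from fresh food, never untested feces. Retest after two generations and in each repeated cohort, because infection returns.

Interpretation: If controls catch up, withdraw the claim. Evidence blaming Nora specifically is correlational, and bleach removes other microbes too.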